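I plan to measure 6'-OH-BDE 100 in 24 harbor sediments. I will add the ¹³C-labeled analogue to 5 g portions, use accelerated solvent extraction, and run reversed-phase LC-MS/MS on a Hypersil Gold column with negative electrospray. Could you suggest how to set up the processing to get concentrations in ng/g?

This particular congener gives a second, slightly earlier peak in sediment extracts, as does its label, so one narrow integration window misses signal from both. The evidence is one laboratory's bench experience, but plan for it.

In each injection, locate both peaks in the labeled channel. Calculate (native parent + native earlier)/(labeled parent + labeled earlier), treating calibrants identically. Include blank sediment spiked before extraction, and expect relative recovery of about half even with summing. Report all 24 concentrations from the summed ratios, with your measured recovery beside them.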